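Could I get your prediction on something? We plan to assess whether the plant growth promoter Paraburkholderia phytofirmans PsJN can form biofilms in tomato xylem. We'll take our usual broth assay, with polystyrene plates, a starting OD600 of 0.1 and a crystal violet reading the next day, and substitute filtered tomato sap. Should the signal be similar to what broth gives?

Your substitution makes the fluid realistic while the container stays artificial. Bacteria have to hold on as well as multiply, and a material that serves in one liquid may not serve in another. You are asking polystyrene to represent the lining of a tomato vessel, so I suspect a lower signal, which you might misread as an inability to form biofilm in xylem.

That kind of underestimate can occur in sap on bare PVC or glass, probably because neither offers the wall's cellulose. A carboxymethyl cellulose–dopamine layer can improve coverage on glass severalfold. It is untested with PsJN or on polystyrene, so you need a direct check.

Cover glass well bottoms with the conjugate at 20 mg/mL, with 20 µL of 1 M NaOH added per mL. Leave them overnight at 37°C and rinse three times. Set up coated glass, bare glass and your usual plates in both liquids, with matching cell-free wells, then measure growth and image the stained area. If the surface is limiting, coating should increase coverage in sap without a matching increase in growth. In that case, move your assay onto coated glass.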